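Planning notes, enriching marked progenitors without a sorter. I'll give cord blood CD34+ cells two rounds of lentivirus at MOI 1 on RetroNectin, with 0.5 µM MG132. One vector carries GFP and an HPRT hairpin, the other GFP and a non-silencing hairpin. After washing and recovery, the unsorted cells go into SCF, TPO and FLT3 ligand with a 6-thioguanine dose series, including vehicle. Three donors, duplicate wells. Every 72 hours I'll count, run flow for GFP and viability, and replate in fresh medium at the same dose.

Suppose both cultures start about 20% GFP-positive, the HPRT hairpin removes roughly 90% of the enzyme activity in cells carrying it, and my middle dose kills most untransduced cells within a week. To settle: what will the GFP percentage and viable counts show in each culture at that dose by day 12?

Selection with 6-thioguanine was established largely in dividing cell lines with little or no HPRT. It relies on sensitive cells activating the drug, incorporating it into DNA and dying through mismatch repair, while resistant cells make their purines de novo. Cord blood progenitors in SCF, TPO and FLT3 ligand cycle, repair mismatches and synthesise purines, and the stated killing confirms their sensitivity.

The main difference is that knockdown leaves 10% of the enzyme. That would defeat selection if the remainder still activated a lethal amount of drug. A tenfold loss should, however, shift sensitivity substantially, so a dose that takes a week to kill most unmodified cells probably lies within the selective window. Higher doses may overcome the protection.

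Transduction or MG132 could conceivably blunt damage responses and cause general resistance. This would need to persist through many divisions, whereas MG132 is reversible and washed out, and an HPRT hairpin is unlikely to silence mismatch repair by chance. Any procedural effect would also appear with the non-silencing vector.

By day 12, the HPRT hairpin culture should therefore be strongly enriched, to roughly 70–95% GFP-positive among live cells. For illustration, a twentyfold advantage takes 20% to 83%. Viable counts should dip or stall, then rise as marked cells expand, ending below vehicle but well above the treated control. The non-silencing culture should collapse in number while remaining near 20% GFP-positive, with noisy readings as survivors dwindle. Both vehicle cultures should expand and stay near 20%.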